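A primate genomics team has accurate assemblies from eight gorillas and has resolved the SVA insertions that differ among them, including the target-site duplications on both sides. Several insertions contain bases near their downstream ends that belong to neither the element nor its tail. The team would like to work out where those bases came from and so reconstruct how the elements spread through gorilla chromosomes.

Start with a parent locus, which reads element, tail, target-site duplication (TSD), then flank. A transcript extending beyond the tail enters the parent's TSD first. Its inserted copy therefore contains that sequence, any further flank, and a new tail, all within a new TSD pair.

Nothing here requires 30 extra bases. Human examples reach down to about 9 bp, too few to map across a genome, but their position is predictable. Retain extras of any length, align each short case's whole insertion to related gorilla elements with flanks, and require a match beginning at the TSD just after the parent's tail.

A random k-base match has probability 1/4^k, so N candidates yield about N/4^k accidents. Nine bases and 250 candidates give roughly 0.001. A-rich sequence does worse, and gorilla error rates are uncertain, so check unrelated SVA flanks.

Finally, a parent can copy the same flank repeatedly, so demanding unique mapping rejects real families. Each copy acquires a tail and shares a TSD pair with its SVA. Exclude hits bearing either mark, and seek the origin among those remaining.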